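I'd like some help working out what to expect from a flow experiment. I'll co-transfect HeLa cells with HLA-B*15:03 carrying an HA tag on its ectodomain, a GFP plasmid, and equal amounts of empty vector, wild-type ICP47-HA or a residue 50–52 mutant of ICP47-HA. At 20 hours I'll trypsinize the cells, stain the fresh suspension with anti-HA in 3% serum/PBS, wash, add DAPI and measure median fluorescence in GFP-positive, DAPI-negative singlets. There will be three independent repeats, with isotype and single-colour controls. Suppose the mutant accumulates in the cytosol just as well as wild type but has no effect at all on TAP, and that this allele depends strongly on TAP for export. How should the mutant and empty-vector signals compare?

Both the HLA molecule and ICP47 carry HA, so the first question is whether the mutant could add its own signal. That would require the antibody to reach the cytosol. You are staining unfixed, unpermeabilized cells and excluding damaged ones with DAPI, so ICP47-HA will be inaccessible in the cells you analyse. The signal will report the tagged HLA at the surface. The HA epitope has no lysine or arginine for trypsin to cut, and any other effect of harvesting is shared across the samples.

Surface expression then depends on peptide supply. Wild-type ICP47 will block TAP, leaving this allele poorly loaded and largely retained in the endoplasmic reticulum, so its signal should fall substantially. A mutant with no effect on TAP leaves transport, loading and export intact, however well it accumulates.

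The mutant and empty-vector samples should therefore have essentially the same median anti-HA fluorescence, within the variation between transfections, with both clearly above wild-type ICP47.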